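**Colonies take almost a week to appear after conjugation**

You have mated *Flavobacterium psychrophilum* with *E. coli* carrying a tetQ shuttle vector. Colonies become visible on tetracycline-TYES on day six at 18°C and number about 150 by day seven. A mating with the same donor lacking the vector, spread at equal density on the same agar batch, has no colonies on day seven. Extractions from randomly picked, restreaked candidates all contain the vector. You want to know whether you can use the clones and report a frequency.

**Assessment:** You can use both the clones and the count. Late colonies on this medium are a concern when tetracycline fails to hold back the recipient. In that case, hundreds can emerge by days 6–7 whether or not the donor carries a plasmid, and moving to a gentamicin marker is the preferred cure.

Such growth would have appeared on your vector-free mating plates too. They stayed empty at the same density, on the same agar and for the same time, so your selection is working. The extractions agree, and slow appearance alone is no reason to rebuild the vector.

**Action:** Calculate transconjugants per recipient in the normal way, as (colonies × fraction confirmed) / (fraction plated × total viable recipients). Your confirmed fraction is 1, because every candidate tested held the vector. Include any dilution in the fraction plated, and state the day of counting and the number of clones checked.

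Store the verified clones and continue with tetracycline. Keep including the same control in future matings, particularly when the strain or agar batch changes.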